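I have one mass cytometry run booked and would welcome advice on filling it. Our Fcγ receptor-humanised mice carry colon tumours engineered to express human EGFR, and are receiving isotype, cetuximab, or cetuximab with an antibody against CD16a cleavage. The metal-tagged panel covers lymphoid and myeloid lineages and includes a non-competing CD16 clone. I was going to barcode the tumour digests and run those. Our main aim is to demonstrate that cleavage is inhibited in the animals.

Give the run to blood first. Identify NK cells without using CD16, and calculate the percentage that are CD16a-positive in each mouse. Check that cetuximab lowers it against isotype, then that adding your antibody prevents the drop. Treat digests as secondary, because tumour NK cells and macrophages can show less CD16a even when the combination works. Receptor production and internalisation probably contribute there, and metal tags cannot distinguish those processes from cleavage any better than fluorophores can. The supporting evidence is limited, so pilot the blood comparison in your model.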